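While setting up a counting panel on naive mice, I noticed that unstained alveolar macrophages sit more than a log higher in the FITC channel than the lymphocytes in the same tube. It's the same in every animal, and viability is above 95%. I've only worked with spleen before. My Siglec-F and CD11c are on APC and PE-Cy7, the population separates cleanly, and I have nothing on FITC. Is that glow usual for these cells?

Yes, that's entirely usual. Alveolar macrophages are among the most autofluorescent cells in the mouse, and a log or more above lymphocytes in FITC is what you'd expect from healthy, naive animals. They're large cells, rich in flavins and in lipid-laden lysosomes from clearing surfactant, and they glow most in the green and yellow under violet and blue excitation. Spleen is mostly lymphocytes, so you rarely notice it there.

Your panel already suits them, since background is much lower in APC and PE-Cy7, so carry on with your counts. Keep an unstained sample in each run, and judge positivity against the macrophages' own background rather than the lymphocytes'. I'd leave FITC empty but keep recording it, because the glow helps confirm your gate: alveolar macrophages are brighter there than eosinophils, which also carry Siglec-F. If you add markers later, keep dim ones off FITC, PE and BV510, and compensate with beads or with positive and negative cells of the same type.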